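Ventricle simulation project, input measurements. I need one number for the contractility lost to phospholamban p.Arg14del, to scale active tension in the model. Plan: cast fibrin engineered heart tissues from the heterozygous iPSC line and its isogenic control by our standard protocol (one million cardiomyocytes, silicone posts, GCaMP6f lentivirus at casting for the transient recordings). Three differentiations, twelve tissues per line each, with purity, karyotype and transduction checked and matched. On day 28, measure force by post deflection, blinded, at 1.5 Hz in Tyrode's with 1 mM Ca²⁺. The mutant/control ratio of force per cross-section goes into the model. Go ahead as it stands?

Since this ratio will scale tension throughout the ventricle, I need to look for anything that affects the two genotypes unequally. Immaturity is one candidate, because engineered tissues have less phospholamban and rely less on the sarcoplasmic reticulum than adult muscle. That limits how far I can extrapolate, but four weeks under load is reasonable for this system, and a little longer would not make it adult.

What about the measurement conditions? At 1 mM calcium the tissues should be below maximal activation, so saturation is unlikely to hide a deficit, and pacing at 1.5 Hz removes differences in spontaneous rate. Post deflection is not isometric tension, but identical posts, matched purity and normalization to cross-section make it a fair relative measure. I can leave those alone.

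The GCaMP6f bothers me more. I include it by habit as a reporter, yet it is a calmodulin-based calcium-binding protein, and it will sit in the cytosol for all 28 days. I have been assuming that matched transduction makes its effect cancel. That only works if extra buffering changes force by the same proportion in both lines, and my mutation is in a regulator of calcium reuptake. If poorly controlled cytosolic calcium contributes to the mutant's mitochondrial stress and weakness, a permanent buffer could partly treat the disease while doing nothing for the control, or slightly weakening it. The ratio would drift towards one, and the model would understate the loss. Blinding and three differentiations would simply reproduce that bias, because every tissue carries the sensor.

I cannot say how large the effect would be, but I think the risk is credible enough to change the protocol, especially as post deflection needs no fluorescence. I will cast the force tissues without the GCaMP6f virus and take the model's ratio only from those. From each set of twelve, nine will stay untransduced for force, and three will get the sensor for the transient recordings.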